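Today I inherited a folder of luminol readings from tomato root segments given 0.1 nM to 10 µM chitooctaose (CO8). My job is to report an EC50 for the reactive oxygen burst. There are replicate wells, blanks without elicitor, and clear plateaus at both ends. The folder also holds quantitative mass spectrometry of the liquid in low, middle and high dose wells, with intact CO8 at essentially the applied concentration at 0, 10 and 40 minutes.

I should fit the usual curve against the applied concentrations, using the data as they stand.

Applied dose becomes misleading when root chitinases cut up CO8 during the recording. Medicago roots can remove about half in 10 minutes, and there I would want acetazolamide present before and during exposure. Here, though, the liquid was sampled under the actual assay conditions, and intact CO8 held steady across the doses for the full 40 minutes. An inhibitor would have no appreciable loss to prevent, and it could bring side effects through carbonic anhydrases.

So I will subtract the blank trace, integrate each well's signal over the same window covering the whole burst, and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h describes the steepness. Both plateaus are covered, which should constrain the midpoint, but I will still inspect the residuals and the agreement among replicates.

My report will give the EC50 with its confidence interval, along with the tissue amount, the well volume and a sentence noting that the CO8 concentration was stable.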